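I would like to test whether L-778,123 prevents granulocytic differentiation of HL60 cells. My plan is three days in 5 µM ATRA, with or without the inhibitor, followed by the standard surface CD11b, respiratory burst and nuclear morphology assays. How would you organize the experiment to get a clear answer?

HL60 cells kept in ATRA and L-778,123 strongly induce granulocytic mRNAs even though all three of your readouts are suppressed. Those assays alone therefore cannot establish a block.

Quantify ITGAM, ITGB2 and JAML by RT-qPCR on Day 3, including untreated, inhibitor-only and ATRA plus vehicle controls. In parallel, wash both compounds out at 24 hours and compare with an equal pulse of ATRA alone. By Day 3, surface markers and burst develop, while nuclei remain unlobulated. Base your verdict on the transcripts and washout together, and report morphology separately.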